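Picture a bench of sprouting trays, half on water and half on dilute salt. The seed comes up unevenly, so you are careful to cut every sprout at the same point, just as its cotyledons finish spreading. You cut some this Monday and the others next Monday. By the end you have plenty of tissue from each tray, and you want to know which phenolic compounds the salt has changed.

Before you tip both Mondays into one tube, ask what you have actually matched. You have matched appearance. Chemically, those two harvests can be further apart than your salted and unsalted plants. A total phenolics assay may not warn you, because one class can be higher while another is lower.

They can also react differently. Imagine that salt doubles a compound in the fast sprouts and leaves the slow ones alone. Blend them, and you report a modest rise that describes neither. And if salt pushes more plants into the second week, the blend can change even when neither group's concentration does.

So use two tubes per tray. Freeze-dry, weigh and analyze each. For every compound, put treatment, harvest cohort and their interaction in your model. Add tray as a random effect, because you have not doubled your replication. Compare fast with fast and slow with slow, and say how much dry mass each contributed.

We have only limited evidence, from melon. Try a few trays first, and pool if both composition and salt response match.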